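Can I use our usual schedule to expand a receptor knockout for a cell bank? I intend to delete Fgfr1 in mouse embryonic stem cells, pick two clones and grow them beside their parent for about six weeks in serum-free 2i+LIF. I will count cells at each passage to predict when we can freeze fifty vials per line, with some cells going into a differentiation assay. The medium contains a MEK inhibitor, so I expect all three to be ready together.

**Best answer:** Each harvest is the number seeded multiplied by that passage's fold expansion, so any growth deficit compounds over six weeks. MEK inhibition does not guarantee equal growth. Bench experience with Fgf4-mutant E14tg2a subclones carrying inducible GATA4-mCherry is that they proliferate much more slowly in long-term serum-free 2i+LIF. The cause is unknown and could be FGF4 loss or the extra editing and subcloning. For your receptor knockout, that is a reason to check.

Count both clones and the parent side by side for several weeks, with and without 10% fetal bovine serum, ideally adding a mock-edited subclone. That supplement is workable for Fgf4 mutants, although it has not been shown to be the best choice. Calculate F as cells harvested divided by cells seeded, and split no more thinly than 1:F.

Stay serum-free if nothing slows. If only the knockouts slow and serum helps, expand them with it, then withdraw it at least one day before the assay and give controls identical exposure. Freeze a few vials early, and set the banking date from your counts.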